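A bacterial sensor is meant to report an inducer through an activator protein that switches on a fluorescent gene. When the activator is made in great excess, it works without inducer, and the contrast between off and on shrinks.

An RNA sensor in human cells relies on destroying any fluorescent protein that its target RNA hasn't protected. Strong expression lights up even RNA-free controls, probably by outpacing destruction. In each, overproduction spoils the off state.

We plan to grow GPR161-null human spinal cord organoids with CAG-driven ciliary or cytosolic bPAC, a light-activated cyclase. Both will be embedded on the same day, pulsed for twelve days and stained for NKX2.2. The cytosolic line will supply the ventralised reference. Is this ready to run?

This reference is also an off state that must survive overproduction. With cyclase as the surplus activator, ventral cells may decline regardless of targeting, making ciliary rescue look weak.

In GPR161-null forebrain organoids, extended cAMP elevation suppresses ventralisation through either construct or forskolin, perhaps by overloading compartmentalisation. Spinal tissue may differ, so check first.

1. Add parental and dark cultures, and confirm that the parent is ventralised.
2. Pilot continuous 500 nM forskolin. If it rescues, plan for cytosolic bPAC to rescue too.
3. Compare lit and dark cytosolic organoids over all twelve days.
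4. Class the lit cytosolic line as dorsalising unless it retains its ventral cells under conditions where ciliary bPAC removes them.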